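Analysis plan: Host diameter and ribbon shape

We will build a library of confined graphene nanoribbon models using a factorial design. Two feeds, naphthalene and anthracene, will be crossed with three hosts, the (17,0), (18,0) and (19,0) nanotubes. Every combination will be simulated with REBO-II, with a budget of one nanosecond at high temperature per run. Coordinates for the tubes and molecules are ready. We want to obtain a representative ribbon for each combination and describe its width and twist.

The usual shortcut is to speed fusion by stripping hydrogen quickly and then rank products by hexagon count, but this rewards cages and incipient inner tubes. Hydrogen blocks fusion, yet it also caps the edges that keep a ribbon flat. Extra heat is no remedy, since hosts become unstable above 3000 K. We will therefore calibrate a modest C–H weakening separately for each combination.

Potential. Only β in the attractive C–H term will change. Our reference setting will be 1.54 Å⁻¹ in place of 1.4344, giving a bond of about 3.8 eV. Any alternative edit must give a well depth near 3.7–4.0 eV in V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr). No hydrogen will be removed from production runs, so edges can be recapped.

Systems. Hosts will be flexible, periodic and about 3 nm long, with approximately 33 guest carbons per nanometer. Wall and guest carbons will interact through a Lennard-Jones term (ε = 0.00284 eV, σ = 3.4 Å).

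Dynamics. Each NVT run will use a 0.1 fs step, 0.01 ps damping, a 100 K/ps ramp and a 1 ns hold at 3000 K, followed by minimization. We will cover β = 1.50–1.57 at intervals of 0.01, since a coarser grid could miss the window.

Selection. Products must be rich in hexagons, flat and visibly capped. As guides, we will use a mean guest-atom distance from the best-fit plane of around 0.7 Å and around 0.3 carbon-bound hydrogens per guest carbon. Persistent hydrogen-rich fragments call for higher β, whereas bare, curled carbon calls for lower β.

Checks. Failed combinations will be rerun without hydrogen, where successful fusion would implicate C–H chemistry. The guide values have limited support, apply to tubes about 1.4 nm wide, and are untested across packings. We will therefore use several packings and rescan after changing loading, temperature or duration.

Interpretation. These tuned, catalyst-free runs will supply candidate structures. We will not infer real kinetics, mechanisms or whether ribbons are favored over inner tubes.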